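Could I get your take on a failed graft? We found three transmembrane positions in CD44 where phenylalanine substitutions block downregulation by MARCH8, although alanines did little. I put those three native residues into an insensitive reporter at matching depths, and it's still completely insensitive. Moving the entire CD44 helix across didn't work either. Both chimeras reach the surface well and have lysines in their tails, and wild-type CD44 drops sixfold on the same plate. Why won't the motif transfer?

There may be no transmembrane motif to transfer. Phenylalanine blocking where alanine doesn't could mean a closely packed surface, but substitutions can also interfere from a helix whose native sequence isn't needed.

To check, replace CD44's hydrophobic segment with polyvaline of equal length, keeping its boundary anchors, stalk and tail, and confirm comparable surface expression. If it still drops about sixfold, the replaced side chains are dispensable and your phenylalanines probably interfere. Polyleucine can test any native valines. Resistance would suggest that the helix is needed but insufficient.

Either way, the failed whole-helix swap points outside the membrane, with three likely explanations:

1. Recognition needs CD44's tail or stalk. Extend the graft, initially by 10 to 15 residues on either side.
2. The reporter's lysines are out of reach. Match their distances from the membrane to those in CD44.
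3. The reporter interferes through oligomerization, bulk or localization. Try a second, monomeric backbone.

I'd make three chimeras in parallel, carrying the CD44 helix with its tail, with its stalk, and with both. Run each against active and dead MARCH8, alongside CD44 carrying the reporter's tail. If the tail rescues, repositioning lysines in your existing helix chimera helps separate the first two explanations. If nothing rescues, change backbone or work backwards from intact CD44, replacing one region at a time.

Once a chimera responds, put one blocking phenylalanine back in. Renewed resistance suggests that it behaves like CD44, but doesn't show that MARCH8 recognizes the native residue.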